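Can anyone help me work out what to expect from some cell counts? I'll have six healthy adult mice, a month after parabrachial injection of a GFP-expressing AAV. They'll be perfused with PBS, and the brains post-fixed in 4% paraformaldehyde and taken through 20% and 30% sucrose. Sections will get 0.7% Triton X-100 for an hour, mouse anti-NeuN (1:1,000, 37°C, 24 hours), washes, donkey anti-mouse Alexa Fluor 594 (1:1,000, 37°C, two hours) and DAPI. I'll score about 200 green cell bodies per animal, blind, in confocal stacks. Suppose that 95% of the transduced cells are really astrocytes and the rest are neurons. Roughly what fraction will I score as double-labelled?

NeuN antibody labels neuronal nuclei and cell bodies, while an anti-mouse secondary can also bind the mouse's own IgG. To inflate your count, that IgG would have to make green astrocytes look like NeuN-positive cells. Healthy brain contains very little, PBS perfusion removes most of what is in the vessels, and the barrier should have resealed well within a month. Any residue along vessels or the needle track is readily distinguished from nuclear staining with DAPI in confocal stacks.

You should score about 5% as double-labelled, or around 10 of 200 cells per mouse. Sampling alone will spread individual animals over roughly 2–8%, with the pooled figure around 4–6%.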